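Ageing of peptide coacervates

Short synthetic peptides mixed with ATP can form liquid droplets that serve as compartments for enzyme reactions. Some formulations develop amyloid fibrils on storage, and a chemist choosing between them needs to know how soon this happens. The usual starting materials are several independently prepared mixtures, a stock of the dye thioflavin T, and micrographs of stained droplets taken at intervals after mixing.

Micrographs make an unreliable clock. A viscous droplet can make the dye fluoresce without fibrils, and its shape and apparent brightness may persist as amyloid develops. Waiting for brightening can thus miss the event altogether. Evidence for this comes from limited protein work, so test imaging against bulk kinetics for each peptide.

Monitor the total fluorescence of sealed wells from mixing onward, using 10–20 µM dye, 440 nm excitation and 485 nm emission at 15-minute intervals. Hold temperature and agitation fixed, and subtract a blank of dye and ATP. For a rise well above drift, calculate

f(t) = (F(t) − F0)/(Fplateau − F0),

where F0 belongs to the fresh coacervate. Formulations are compared by their half-times, at which f = 0.5.

Conversion is confirmed when the rise is sustained and negative-stain electron microscopy reveals unbranched fibrils that were initially absent. Seeding should hasten the rise, and fibrils should form in undyed mixtures as well. A flat curve means only that no conversion was detected, since fibrils that bind the dye weakly must be followed by electron microscopy.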